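When does looking finished mean being finished? An Arabidopsis chromosome can seem repaired during the first division of meiosis and then fragment during the second. Its broken pieces were probably tethered to the sister chromatid all along, so early scoring exaggerates rescue.

Similarly, a drug can appear to have killed juvenile liver flukes when it has only paralysed them. Their membranes and enzymes remain sound for days, as a viability stain shows. In both cases, the observation is easier to satisfy than the claim made from it.

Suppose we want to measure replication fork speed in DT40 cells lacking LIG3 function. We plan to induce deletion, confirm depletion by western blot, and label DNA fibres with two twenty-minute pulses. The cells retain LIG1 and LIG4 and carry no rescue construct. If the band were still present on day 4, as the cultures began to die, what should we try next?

Here too the claim, that active enzyme remains, exceeds the observation, that an antibody binds. An apparently intact chromosome needs testing by separation, a still fluke by staining, and a band by catalysis. Otherwise we might discard a good line whose useful period we had simply passed.

LIG3 activity can collapse by days 2 to 3 despite a persistent band. Whether this reflects inactive protein or cross-reaction is unknown, and other laboratories' findings are mixed, so it needs checking locally.

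Repeat the induction, assaying whole-cell extracts daily for joining of cohesive-ended plasmid. LIG1 and LIG4 contribute little to this reaction, whatever they do in cells. Confirm that even 5 µg of extract is inactive and that about 5 ng of purified LIG3 revives it. If so, label fibres after joining is lost and before apoptosis increases, normally on days 3 and 3.5.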